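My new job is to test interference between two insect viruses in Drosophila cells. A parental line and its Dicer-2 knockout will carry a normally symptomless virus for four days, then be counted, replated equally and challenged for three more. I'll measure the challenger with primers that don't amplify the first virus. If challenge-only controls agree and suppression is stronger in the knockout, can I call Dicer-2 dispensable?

Cross-detection is what people will ask about, and the primers settle that. But "symptomless" describes normal cells, and I'm extending it to different ones. When an exposure outstrips a cell's tolerance, its general decline gets recorded as the effect under study. I remember that plain MRS bacterial broth harms bronchial cells at doses that bile duct cells tolerate, making bacterial secretions look more toxic than they are.

My equivalent is a week of infection without RNA interference. In mosquito cells lacking that defence, a benign flavivirus can cause severe damage, which probably masquerades as powerful exclusion. For these fly cells it's only a suspicion. Still, if it holds, I could dismiss Dicer-2 when injury had merely replaced the suppression it normally provides.

Replating won't catch damage that develops later, and challenge-only controls lack the first infection. I'll run both lines with the first virus alone to day seven, photograph them, and compare MTT viability with their own mocks. Comparable health would let me take the suppression at face value. If the knockout is sicker, I'll write that the stronger effect probably reflects damage, and that the requirement for Dicer-2 remains open.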